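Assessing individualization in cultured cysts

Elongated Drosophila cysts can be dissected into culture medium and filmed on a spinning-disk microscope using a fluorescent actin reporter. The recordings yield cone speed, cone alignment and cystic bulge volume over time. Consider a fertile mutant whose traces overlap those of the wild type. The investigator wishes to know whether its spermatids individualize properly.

Movies cannot settle this, because cones can advance without enclosing spermatids, while successful cysts sustain fertility. Even failure in half the cysts can go unnoticed.

Examine testis cross-sections by transmission electron microscopy, using several mutant and control males aged two to four days. Choose mature cysts, which lie centrally and have differentiated mitochondrial derivatives, the major one dark. Score whether each spermatid has its own membrane and, separately, whether its cytoplasm has been removed. Accept normality only when both defective fractions, calculated per male, match controls within a preset margin.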